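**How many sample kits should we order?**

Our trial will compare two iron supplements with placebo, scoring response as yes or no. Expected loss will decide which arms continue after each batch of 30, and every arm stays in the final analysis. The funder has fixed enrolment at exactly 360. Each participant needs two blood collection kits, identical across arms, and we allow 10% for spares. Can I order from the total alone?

**Best answer**

You have interim results steering further measurement, which is often a reason to distrust fixed-design arithmetic. An estimate that stops being updated while it looks extreme can carry its luck into the conclusion. That is probably why expected-loss dropping can inflate familywise error even at a fixed total, and why such designs have their first stage enlarged before any stopping threshold is tuned.

Your trial may well be affected. To reach your order, though, the effect would have to change either the number enrolled or the kits used per person. Enrolment is fixed, and everyone uses the same two kits. Neither a falsely chosen supplement nor a later first look alters either number.

So calculate as usual: 360 times two is 720, and adding 10% makes 792 kits. Order those, with no extra allowance for dropping.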